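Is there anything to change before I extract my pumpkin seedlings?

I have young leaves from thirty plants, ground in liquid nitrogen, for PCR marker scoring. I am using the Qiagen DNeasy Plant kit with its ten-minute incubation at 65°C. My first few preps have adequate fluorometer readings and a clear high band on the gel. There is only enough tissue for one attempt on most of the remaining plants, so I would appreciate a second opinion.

Your procedure is fine, including the heat.

The setting I would sometimes question for pumpkin is lysis temperature. When young squash and other eudicot crop leaves go through the CTAB-based Norgen column kit, 65°C can reduce recovery, and ten minutes at room temperature is the better starting point. The suspected cause is extra dissolved mucilage interfering with DNA binding.

You are using DNeasy, though, and its lysis is SDS-based. The reason for skipping heat does not carry over just because the plant is similar. Information on unheated SDS lysis is sparse, but there is no sign of a benefit, and you might lose DNA. If you are curious, compare temperatures later on equal portions of expendable powder.

For these thirty, use no more than 100 mg of tissue, mix thoroughly with lysis buffer and RNase A, and incubate at 65°C for ten minutes, inverting two or three times. Follow the handbook through clarification, binding, washing and elution. Then measure each eluate by fluorometry and dilute it individually for PCR.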